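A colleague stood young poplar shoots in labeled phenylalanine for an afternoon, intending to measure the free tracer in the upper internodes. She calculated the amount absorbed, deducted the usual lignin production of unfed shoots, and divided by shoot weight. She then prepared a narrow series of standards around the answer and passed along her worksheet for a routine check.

Uptake minus assumed consumption counts all untraced label as evenly spread free Phe, so these standards are probably far too concentrated. Lignifying tissue near the cut can apparently capture Phe and consume more when supplied more. In Arabidopsis, expect twenty- to thirtyfold less free label above the first 2 cm despite uniform native pools.

That factor may differ in poplar. She should assay rinsed, consecutive 2 cm segments, provisionally center upper standards at one-twentieth of the basal value, extend them about twentyfold each way, and adjust from those extracts.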